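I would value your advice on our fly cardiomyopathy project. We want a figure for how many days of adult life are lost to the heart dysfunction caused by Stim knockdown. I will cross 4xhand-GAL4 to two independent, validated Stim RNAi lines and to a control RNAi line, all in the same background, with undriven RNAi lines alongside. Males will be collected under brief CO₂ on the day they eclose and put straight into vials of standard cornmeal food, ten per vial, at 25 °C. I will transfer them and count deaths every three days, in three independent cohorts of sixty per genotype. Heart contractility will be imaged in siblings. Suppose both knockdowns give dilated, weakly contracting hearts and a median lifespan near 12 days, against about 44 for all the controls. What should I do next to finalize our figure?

A gap of 32 days across three cohorts would be far beyond counting error, even with checks every three days. Two independent RNAi lines make an off-target effect unlikely, and the shared background and undriven lines deal with insertion effects. Brief CO₂ is common to all groups and is an unlikely cause of deaths spread over the following weeks. I would believe that this knockdown shortens life in your vials.

Assigning those days to the heart takes more, because hand regulatory sequences are also active in pericardial nephrocytes and in the wing hearts, the small thoracic pumps that clear the newly expanded wings. Both RNAi lines would affect those tissues alike, and imaging the cardiac tube would reveal nothing about them. Nephrocyte failure could contribute to mortality, while wing-heart failure offers a particularly direct way to distort the count.

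If Stim loss weakens those pumps, the wings may remain fluid-filled, blistered or badly held, and the flies may be unable to fly. A normal fly walks over cornmeal food safely for weeks. One with damaged wings can stick to it and die, and yours meet that surface from their first day. When you look up to three days later, a trapped fly is hard to distinguish from one that died and fell. Controls with sound wings would escape this hazard, and every knockdown cohort would reproduce it. Much of the apparent cardiac cost could then be an effect of housing. I do not know that this happens in your flies, but the proposed data cannot exclude it.

I would hold back the 32-day figure and repeat the survival experiment, adding a more cardiomyocyte-restricted driver such as tinCΔ4-GAL4 and confirming comparable heart dysfunction. Keep all vials on their sides with a dry resting surface, and inspect them daily, recording wing defects and trapped flies separately. If the gap persists with normal wings and no trapping, you have a defensible estimate. If it shrinks, the original figure probably overstated what the heart costs them.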